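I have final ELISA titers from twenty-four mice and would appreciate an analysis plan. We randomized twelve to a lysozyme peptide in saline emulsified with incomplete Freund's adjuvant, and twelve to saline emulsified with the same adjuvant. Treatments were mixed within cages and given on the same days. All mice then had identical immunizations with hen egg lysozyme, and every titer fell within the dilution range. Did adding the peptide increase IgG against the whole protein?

An ordinary two-group comparison will answer that. Priming results become ambiguous when the only reference animals receive an unrelated peptide, which can itself depress the later response and flatter the test group. Your reference mice received just saline in adjuvant, so that cause is absent and you already have the appropriate baseline.

1. Convert each mouse's titer to log10. If you ran technical replicates, average their logs so that each animal contributes one value.

2. Plot the individual values by treatment. Look for marked skew or cage patterns, and check unusual points against the plate records. Do not discard a mouse merely for being extreme.

3. Calculate the peptide group's mean, T, and the adjuvant group's mean, A, along with their standard deviations, sT and sA. The estimated effect is T − A.

4. Use a two-sided Welch t test. The standard error is SE = √(sT²/12 + sA²/12), and the 95% confidence interval is (T − A) ± t × SE, where t is the critical value for the Welch degrees of freedom. One planned comparison needs no multiplicity adjustment. If cages differ noticeably, include cage as a block in a linear model.

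5. Raise 10 to the power of the difference and of each confidence limit. This gives the ratio of geometric mean titers and its interval.

6. If the whole interval is above one, conclude that adding the peptide increased the response. If it is entirely below one, the peptide reduced it. If it spans one, see whether the upper limit includes a gain you would care about. If so, the result is inconclusive.

Report the individual titers, both geometric means and the ratio with its interval. The result describes the effect of adding this peptide under your regimen. Whether that effect depends on its particular sequence is a separate question, and you need no further group to answer the one you asked.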